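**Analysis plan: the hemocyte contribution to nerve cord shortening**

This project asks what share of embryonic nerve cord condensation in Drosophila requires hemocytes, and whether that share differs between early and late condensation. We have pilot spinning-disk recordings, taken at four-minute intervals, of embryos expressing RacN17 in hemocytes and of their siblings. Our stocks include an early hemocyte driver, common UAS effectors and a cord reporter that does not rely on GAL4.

The primary estimate will come from embryos whose hemocytes are killed with UAS-hid. The pilot recordings would overstate dependence, because RacN17 leaves cells secreting collagen IV in the head and adds gut herniation, cord distortion and a more complete arrest.

1. We will validate killing by counting hemocytes throughout parallel embryos, heads included, at stages 13–14 and 16. Collagen IV should be reduced on the cord without anterior buildup. If cells survive, we will strengthen expression or label the result a probable underestimate.

2. We will tabulate herniation, kinking and severing throughout imaging and analyze those embryos separately.

3. We will follow tail position and length from stage 15 through the fast three hours and slow nine hours, using age-matched siblings identified by a marked homolog.

4. For each phase, dependence will be 1 − S(hid)/S(sibling), where S is length lost divided by starting length.

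The trapping bias is thinly documented, so we will check it against our pilot and apply no correction factor. Conclusions will concern all hemocyte functions together.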